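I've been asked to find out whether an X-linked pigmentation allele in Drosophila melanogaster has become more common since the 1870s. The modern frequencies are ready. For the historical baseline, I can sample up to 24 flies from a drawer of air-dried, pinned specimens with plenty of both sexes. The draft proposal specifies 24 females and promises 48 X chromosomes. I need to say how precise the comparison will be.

My precision depends on how many chromosomes I can actually call. Females look safe because they are bigger, yet they are where I should expect weak libraries, possibly because they decayed longer while drying. Preservation seems to beat mass, and a 1 mg male can sequence well.

If a genome stays below 10× depth or 80% breadth after topping up, I'll take its most frequent base and count one allele. With weak fraction w, F females therefore supply at most F × (2 − w) X copies. Setting w between one third and one half gives 36 to 40, before missing sites. Promising 48 would overstate our precision.

Males would supply at most 24 copies, at half depth, so females still earn their place here. I'll reserve top-ups for eight to twelve of them and calculate the baseline standard error as √[p(1 − p)/n], with p the allele frequency and n the copies called.

Other groups' findings are inconsistent, so I'll first test this drawer, sequencing a few of each sex shallowly and comparing autosomal insert length, mapping and duplication.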